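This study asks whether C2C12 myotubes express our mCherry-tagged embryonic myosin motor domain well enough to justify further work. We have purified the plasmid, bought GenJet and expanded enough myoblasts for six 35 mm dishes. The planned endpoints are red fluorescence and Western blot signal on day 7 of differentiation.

A quick trial using the manufacturer's suspension protocol could wrongly condemn the construct, because that treatment hinders myotube formation and leaves little expression. Our myoblasts will stay attached. At roughly 95% confluence, we will replace their medium with 200 µL serum-free DMEM and add complexes formed for 15 minutes from 2 µg plasmid and 8 µL GenJet in another 200 µL. After 20 minutes at 37°C, dishes will receive 2 mL growth medium, then switch to differentiation medium 3.5 hours later. We will verify fusion before interpreting any weak signal.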